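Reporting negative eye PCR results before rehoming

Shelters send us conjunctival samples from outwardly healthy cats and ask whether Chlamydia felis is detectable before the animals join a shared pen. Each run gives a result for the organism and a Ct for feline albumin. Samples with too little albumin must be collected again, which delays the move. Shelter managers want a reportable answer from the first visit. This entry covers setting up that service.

1. Put small flocked swabs in the submission kits. A reportable negative requires adequate material, and these can recover roughly five times more host DNA from healthy cats' eyes than cervical brushes. A brush feels more thorough, but scraping does not ensure that cells are reached, held and released.
2. Ask staff not to substitute brushes for anaesthetised cats, because the shortfall persists without struggling.
3. Verify the choice locally, since evidence across products is limited. Randomise the devices to opposite eyes in about 8 × (SD/difference)² + 2 cats, using the SD of paired Ct differences and the smallest gap worth detecting. Omit infected cats and those with inflamed eyes, whose inflammatory cells inflate yield.
4. Use routine storage and extraction, because release depends on the workflow.
5. Subtract swab albumin Ct from brush Ct within each cat to remove variation between animals. Check normality and run a paired t-test. Each cycle represents about a doubling.
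6. Report adequate negative samples as "not detected". Albumin is only a proxy for cell yield, and any claim of greater sensitivity requires testing infected cats.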